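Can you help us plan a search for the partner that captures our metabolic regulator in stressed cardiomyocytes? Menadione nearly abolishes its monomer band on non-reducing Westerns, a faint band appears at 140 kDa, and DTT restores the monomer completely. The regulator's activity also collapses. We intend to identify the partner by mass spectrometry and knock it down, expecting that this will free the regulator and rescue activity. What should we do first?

Your 140 kDa band is faint although nearly all the monomer signal has gone. The rescue assumes that most regulator is captured, yet most could be oxidized monomer that the antibody cannot see until reduced. DTT in the lysate restores the band in both cases.

Before commissioning mass spectrometry, run a diagonal gel. Treat stressed and control cells with N-ethylmaleimide, lyse, and separate without reductant. Then reduce the excised lanes, beginning with 500 mM DTT for 15 minutes at 65 °C and titrating to maximal recovery. Run each into a second gel at right angles and blot. Using unsaturated signals at monomer height, divide the off-diagonal signal by the combined diagonal and off-diagonal signal. That approximates the captured fraction, though very large complexes may be missed.

If it is high, pursue the partner. If the diagonal spot dominates, capture alone is unlikely to explain the lost activity, and I would investigate the monomer's oxidation first. Evidence for such masking is confined to one protein, so let this gel decide.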